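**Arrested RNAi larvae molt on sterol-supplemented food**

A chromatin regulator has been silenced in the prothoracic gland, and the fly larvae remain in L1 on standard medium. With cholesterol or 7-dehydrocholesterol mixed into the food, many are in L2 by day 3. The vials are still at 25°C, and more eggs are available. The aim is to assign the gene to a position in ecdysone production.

Judge each supplement by how many larvae reach L3 compared with ecdysone. RNAi leaves some enzyme activity, and extra substrate can squeeze one molt out of a generally feeble pathway. An L2 count can therefore mimic a supply defect, however significant it is.

Run vehicle, both sterols, ecdysone and 20-hydroxyecdysone together, with 5β-ketodiol and 5β-ketotriol if obtainable. Include normal controls, plus npc1a RNAi on cholesterol at 40 µg per ml of food to show true supply rescue. On day 5, note stage and size, then compute (precursor − vehicle)/(ecdysone − vehicle) from L3 fractions. Resolve poor ecdysone rescue before interpreting anything.

- If cholesterol scores near one and development finishes, investigate sterol uptake or trafficking.
- If scores leap between neighboring compounds, the last limiting reaction lies between them.
- If scores rise gradually, suspect reduced activity of many enzymes.
- If only hormone works fully and late intermediates were omitted, a downstream block and general weakness both remain possible.

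There is no validated threshold, and dosing can shape the profile. Compare replicates and confirm with enzyme transcripts from dissected ring glands.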